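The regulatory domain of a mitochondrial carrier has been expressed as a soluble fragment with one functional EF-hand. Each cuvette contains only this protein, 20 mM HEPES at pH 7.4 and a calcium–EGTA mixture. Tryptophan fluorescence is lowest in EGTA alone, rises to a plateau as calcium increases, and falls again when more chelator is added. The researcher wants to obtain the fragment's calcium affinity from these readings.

Each reading arises from the summed emission of empty and occupied protein molecules. If θ is the occupied fraction, then F = F₀ + (F₁ − F₀)θ, where F₀ and F₁ are the signals of the two states.

For one site, Kd = [P][Ca]/[PCa]. Rearranging gives θ = [Ca]/(Kd + [Ca]), and therefore:

F = F₀ + (F₁ − F₀)[Ca]/(Kd + [Ca]).

An extra calcium-dependent factor would enter if the signal were uptake into anionic liposomes at low salt. Removing all divalent ions can apparently destabilise those membranes, so that calcium restores the signal without acting on a sensor. Such assays need about 1.5 mM free magnesium throughout and a sensor-free control.

These cuvettes, however, hold a soluble fragment and no lipid. There is no vesicle whose condition could scale the signal, so EGTA alone is a valid baseline and the equation stands.

Subtract buffer blanks, correct for dilution, and calculate free calcium from the apparent EGTA constant under the assay conditions. Fit F₀, F₁ and Kd, inspect the residuals, and report the affinity for this buffer.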